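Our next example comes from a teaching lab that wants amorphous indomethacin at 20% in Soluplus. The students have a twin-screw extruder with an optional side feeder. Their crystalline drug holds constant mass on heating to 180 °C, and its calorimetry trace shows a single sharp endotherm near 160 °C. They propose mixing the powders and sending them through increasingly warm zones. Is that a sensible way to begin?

Yes, it is. Feeding order deserves special care when a hydrate loses water, becomes disordered and recrystallizes before the polymer can absorb it. You would then add it to premelted, cooled polymer and knead at once. But look at the mass. This powder has no water to lose, and its only thermal event is melting, so there is no fleeting disorder to catch. The students should feed their blend at the throat, ramp to around 160 °C, knead the softened mixture, and check the strand for crystals under polarized light.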